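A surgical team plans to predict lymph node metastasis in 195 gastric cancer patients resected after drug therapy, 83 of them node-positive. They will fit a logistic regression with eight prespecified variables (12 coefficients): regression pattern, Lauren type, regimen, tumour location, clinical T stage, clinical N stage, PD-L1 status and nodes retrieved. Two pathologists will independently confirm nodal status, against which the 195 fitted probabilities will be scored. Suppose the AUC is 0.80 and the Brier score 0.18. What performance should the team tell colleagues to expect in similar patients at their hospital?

I'll start with what a tumour cell in a lymph node goes through. It survives weeks of treatment or dies and leaves fibrosis, then loses its blood supply at surgery and waits minutes to hours for formalin. Could it stop being recognisable? Its signalling changes quickly, but its shape and keratins normally outlast that wait. With two pathologists reading the nodes, I see little reason to distrust the outcome.

What concerns me more is that this cell's presence gets used twice, first to set the coefficients and then to mark the predictions. If a few patients with one tumour location happen to have surviving deposits, the model learns that accident and is credited for predicting it. The next patient's tumour has no reason to repeat it. Prespecifying variables avoids selection effects, but the coefficients still fit noise, however accurate the pathology.

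Is that enough to matter? An AUC inflated by 0.01 would hardly change the message, but there are only about seven events per coefficient. Giving everyone the prevalence of 43% yields a Brier score of 0.244, so the apparent gain is about 0.064. I roughly estimate the optimism as twice 13 parameters, including the intercept, divided by 195, times 0.18. That is 0.024, over a third of the gain. The corresponding AUC loss is probably around 0.05.

I would tell colleagues to expect an AUC of roughly 0.75 and a Brier score of roughly 0.20 to 0.21, with predictions that are somewhat too extreme. The 0.80 and 0.18 describe apparent performance only. Before quoting firm figures, the team should refit the model in several hundred bootstrap samples, compare each fit's performance on its own sample and the original patients, and correct for the average gap. They should also shrink the coefficients and check calibration in later patients.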